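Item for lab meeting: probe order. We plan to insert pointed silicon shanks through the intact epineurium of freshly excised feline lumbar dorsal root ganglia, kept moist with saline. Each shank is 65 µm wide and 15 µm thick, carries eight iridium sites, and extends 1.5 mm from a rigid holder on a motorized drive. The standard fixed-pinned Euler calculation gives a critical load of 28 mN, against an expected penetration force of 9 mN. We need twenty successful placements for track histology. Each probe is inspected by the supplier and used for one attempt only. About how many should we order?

The order is twenty divided by the success rate per attempt. A critical load of 28 mN against a penetration force of 9 mN suggests that almost every attempt will succeed. Supplier inspection makes defects a minor concern, and single use removes accumulated damage, so on that basis about 24 probes would do.

However, the 28 mN describes a shank whose tip cannot move sideways. If the tip is free to move, the effective length rises from 0.7 to 2 times the shank length, and the critical load falls about eightfold, to 3.4 mN. The penetration force lies between these limits, so the outcome depends on how well the tissue holds the tip before puncture.

A sharp point may catch in its own dimple, which favors the pinned case. But the epineurium is tough, curved and wet, so the point can skate, and even a lodged point moves if the tissue shears or the excised ganglion rolls. The lateral stiffness needed is of the order of load divided by length, or 9 mN over 1.5 mm, about 6 N/m. An assumed tissue modulus of 10 to 100 kPa acting over a 100 µm contact gives roughly 1 to 10 N/m, which leaves no dependable margin. The rigid holder secures only the base, and continued drive travel can bow the shank until it snaps. Travel alone therefore cannot be counted as insertion, since bowing and dimpling also absorb it.

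Buckling could thus consume a substantial share of the probes, although these figures cannot fix that share. Taking one success in three as a planning guess gives an order of about 60. Each ganglion should be immobilized with its surface square to the shank, and the first ten attempts watched under magnification so that the quantity can be revised early.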